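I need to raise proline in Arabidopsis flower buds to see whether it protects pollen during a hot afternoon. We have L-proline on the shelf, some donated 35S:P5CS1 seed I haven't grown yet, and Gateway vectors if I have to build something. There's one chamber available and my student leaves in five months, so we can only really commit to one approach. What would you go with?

I'd feed L-proline directly to Col-0 buds. You can start as soon as plants flower and still repeat the experiment within five months. The donated line is unverified, 35S is weak in pollen and tapetum, and a new construct would use up the student's time before giving stable lines.

1. Sow batches every two weeks, and use the first to establish dose and heat conditions.
2. Try 0, 10, 25 and 50 mM proline in 0.01 to 0.02% Silwet L-77, placing about 10 µl on each bud cluster daily for three days. Finish the day before heating so the buds are dry.
3. Rinse buds thoroughly and measure proline with ninhydrin. Include buds treated and immediately rinsed to estimate surface residue. Choose the lowest dose that clearly raises proline without harming unheated pollen.
4. Start with 37 °C for four hours in well-watered plants, then adjust until pollen performance falls by about half. With one chamber, hold controls and younger batches in a lit room near 22 °C during the heat.
5. Compare mock and proline treatments with and without heat, using eight to ten plants per group in three runs. Add equimolar alanine if space allows, to test whether any benefit is specific to proline.
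6. Score newly opened flowers every day or two for about ten days, because damage to young buds appears late. Use pollen germination as well as Alexander staining, which can make nonfunctional grains look healthy.

Tie a thread above the last open flower on the heat day so you can relate later seed set to bud stage. Bear in mind that higher bud proline doesn't prove it reached the pollen.

If uptake is poor, feed cut inflorescences through the stem, although they suit only shorter experiments. I'd choose the donated line instead only if the donor can show that it is homozygous and has elevated proline in anthers. Seedling values aren't enough, because 35S:P5CS1 can silence itself and the native P5CS genes around flowering, leaving buds low in proline. Watering with 100 mM NaCl twice weekly from the onset of flowering may restore it, but not necessarily above normal levels, so you'd need to measure buds against salted and unsalted Col-0. Salt can also alter heat tolerance, so feeding remains the cleaner test here.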